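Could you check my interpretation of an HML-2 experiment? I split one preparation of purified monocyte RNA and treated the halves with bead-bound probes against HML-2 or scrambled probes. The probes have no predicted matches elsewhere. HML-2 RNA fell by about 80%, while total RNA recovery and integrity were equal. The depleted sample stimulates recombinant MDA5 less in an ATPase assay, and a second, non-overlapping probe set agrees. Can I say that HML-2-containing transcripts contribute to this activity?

Data like yours arise when probes physically remove transcripts that stimulate the sensor. In living cells, silencing one retroviral family can also lower unrelated ones, possibly through weaker interferon or NF-κB signaling at their promoters, and I would then measure those families before assigning credit. You depleted RNA after extraction, so no transcription remains to respond. Your sequence search, scrambled control and independent probes address the ordinary concern of unintended capture. Repeat with independent preparations, compare ATPase rates at equal RNA input, and report that HML-2-containing transcripts contribute in this assay.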